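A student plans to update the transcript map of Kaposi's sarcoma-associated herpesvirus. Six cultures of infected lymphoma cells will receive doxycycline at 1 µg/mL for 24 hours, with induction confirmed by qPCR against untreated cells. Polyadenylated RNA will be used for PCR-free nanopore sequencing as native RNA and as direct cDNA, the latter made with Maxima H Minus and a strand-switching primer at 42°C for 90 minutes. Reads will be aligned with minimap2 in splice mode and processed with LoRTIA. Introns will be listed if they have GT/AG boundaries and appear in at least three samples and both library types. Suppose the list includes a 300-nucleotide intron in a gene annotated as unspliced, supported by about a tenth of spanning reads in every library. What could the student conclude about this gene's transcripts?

The readout is a gap in an alignment, so the question is whether unspliced RNA could produce the same gap. Reverse transcriptase can jump between short repeats and delete the intervening sequence, sometimes leaving apparent GT/AG boundaries. Because this depends on sequence, it could recur in all six cultures, and omitting PCR would not prevent it.

Native RNA sequencing, however, reads the RNA strand itself. Any cDNA made during that preparation only stabilises the template and is not sequenced. If the transcripts were all unspliced, template switching would give gaps in the direct cDNA libraries and essentially none in the native ones. A similar fraction in both rules it out as the main explanation.

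Basecalling and alignment errors are shared more closely by the two methods, and minimap2 favours canonical splice boundaries. Yet ordinary nanopore deletions span a few bases, and are very unlikely to remove the same 300 nucleotides from a tenth of reads. Misalignment would be credible mainly within a tandem repeat or with very short flanking matches, which inspection of the reads would reveal. A deleted subpopulation of viral genomes could also give gapped RNA, but there is little reason for its endpoints to coincide with splice signals.

The student can reasonably conclude that a minority of the polyadenylated transcripts crossing this gene are spliced in these induced cells, and can add the intron to the map. About a tenth of spanning reads carry the junction, which approximates its usage, while the unspliced form remains dominant. The native reads supply the strand, and their ends should show whether the junction belongs to the gene's own mRNA or an overlapping transcript, as is common in this compact genome. If wholly within the coding sequence, the splice would preserve the frame and remove 100 codons, although translation and function remain untested.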